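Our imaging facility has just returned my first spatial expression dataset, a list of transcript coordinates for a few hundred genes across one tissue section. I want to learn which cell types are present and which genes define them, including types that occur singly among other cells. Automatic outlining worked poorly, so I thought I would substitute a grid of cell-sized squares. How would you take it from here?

Your squares would often contain too few molecules for a cell type's genes to rise and fall together, so you could end up with "signatures" of one gene apiece. Try about 40 µm with independent component analysis, which can pull even solitary cell types out of mixed squares. The lower limit probably varies with panel, detection efficiency and cell density, so find yours as follows.

1. Build 10, 20, 30, 40, 60 and 90 µm grids, omitting squares holding fewer than five molecules.
2. Run sctransform and then FastICA on all genes, requesting about 100 components. Give each component's most extreme weight a positive sign, and keep those whose kurtosis exceeds 3.
3. Convert each component's loadings to z-scores and count the genes reaching |z| ≥ 3.
4. For every grid, plot the fractions of components with one such gene and with no more than three. Stay well above the width where they surge, while keeping the structures you need visible. This choice matters most.
5. Name components from their genes and maps, making sure that expected scattered types each carry several matching markers.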